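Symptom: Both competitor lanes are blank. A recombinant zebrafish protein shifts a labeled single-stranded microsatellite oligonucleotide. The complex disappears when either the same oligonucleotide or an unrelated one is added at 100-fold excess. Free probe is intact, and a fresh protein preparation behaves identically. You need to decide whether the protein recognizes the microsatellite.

Scoring this as nonspecific could discard a highly selective protein. Abundance compensates for poor affinity: with limiting protein and saturating probe, a competitor that binds ten times more weakly removes about 90% of the signal at this dose. Your label may also be on the less favored strand. How often this happens is unknown, so check directly.

1. Prepare the probe strand, its complement, the duplex, and scrambled controls of equal length and composition. Include different repeat counts at one total length.
2. Load biotinylated versions onto surface plasmon resonance surfaces at about 60 response units each.
3. Inject a blank and doubling protein concentrations (P) from 50 to 800 nM, adjusting to span each dissociation constant (Kd).
4. Fit equilibrium signals to R = Rmax × P/(Kd + P) and take ratios of apparent Kd values.
5. Exclude binding by any tag alone.

If the results conflict with the gel, rerun it using the best ligand, subsaturating protein and several competitor doses. Meanwhile, list the preference as unresolved.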